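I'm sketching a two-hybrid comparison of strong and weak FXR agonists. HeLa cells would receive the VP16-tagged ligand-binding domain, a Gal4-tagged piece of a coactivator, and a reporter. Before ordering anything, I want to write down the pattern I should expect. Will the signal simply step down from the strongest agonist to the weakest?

With only those plasmids, I should expect some real agonists to give nothing. I had been treating RXR as irrelevant because Gal4 binds the reporter, but for this domain in HeLa cells it changes the outcome. With a PGC-1α fragment, even a potent agonist looks blank. With an SRC1 peptide, obeticholic acid gives a small response while weaker bile acids at around 10 μM give none. Cotransfecting RXR brings out those missing signals.

Perhaps dimerization helps FXR hold the ligand or coactivator, or perhaps RXR contacts the coactivator itself. In either case, what I could claim is recruitment in the presence of RXR.

So my first plate needs two halves, one with unfused RXR and one with filler DNA to match. Each gets vehicle, a strong agonist and a weak one, and I'll look at baselines alongside induction. I also need empty VP16 with RXR to establish that FXR is required. If an FXR-dependent response turns up only in the RXR half, I'll find the lowest effective dose and use it for every ligand.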